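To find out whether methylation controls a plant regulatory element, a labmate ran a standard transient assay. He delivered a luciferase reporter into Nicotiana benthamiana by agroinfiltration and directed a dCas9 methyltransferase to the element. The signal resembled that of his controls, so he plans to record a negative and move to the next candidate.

Recording a negative could discard a responsive element, because the host may already have methylated the reporter. He should also remove methylation with dCas9-TET1, trying guides individually and including a central one. Scrambled guides and catalytically dead TET1 belong in the same leaves. Dimming specific to active TET1 means methylation supports expression, while brightening means it represses expression. Support for host methylation is indirect, so he should check by bisulfite sequencing. If the element is already saturated, the methyltransferase test belongs in a methylation-free host such as baker's yeast.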